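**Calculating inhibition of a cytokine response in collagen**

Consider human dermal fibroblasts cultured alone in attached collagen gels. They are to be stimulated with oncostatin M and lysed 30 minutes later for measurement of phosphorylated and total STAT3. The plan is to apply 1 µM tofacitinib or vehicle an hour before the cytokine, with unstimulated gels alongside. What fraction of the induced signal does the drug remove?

Pretreat once as planned, and compare the baseline-corrected signals. The calculation follows from how the signal forms.

Let R be phospho-STAT3 divided by total STAT3. Unstimulated vehicle gels give the baseline, R₀. Oncostatin M activates JAKs, which phosphorylate STAT3 within minutes and add an increment S, so stimulated vehicle gels give Rᵥ = R₀ + S. If the drug removes a fraction f of that increment and barely changes the baseline, treated gels give Rₜ = R₀ + (1 − f)S. Rearranging gives:

f = (Rᵥ − Rₜ) ÷ (Rᵥ − R₀).

A drug-only gel checks the baseline assumption.

A single early dose does mislead when the outcome is three-day contraction of attached gels containing both monocytes and fibroblasts. In that case, 1 µM tofacitinib inhibits strongly if supplied at 24 hours but not if supplied at the beginning, so both times need testing. These gels, however, are lysed half an hour after stimulation. The measurement captures the immediate action of the kinase, and the inhibitor needs to be present when the cytokine arrives.

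No delayed arm is needed. Keep the one-hour pretreatment and report f.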